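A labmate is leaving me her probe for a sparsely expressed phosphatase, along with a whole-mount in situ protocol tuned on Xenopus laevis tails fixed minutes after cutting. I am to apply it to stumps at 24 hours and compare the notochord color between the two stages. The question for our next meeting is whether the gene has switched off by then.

I cannot call it off from a pale notochord, because protocols tuned on fresh cuts can miss rare transcripts after healing. The support is only qualitative, so my own samples must supply the answer. After fixing the 24-hour stumps, I will snip the tips off half and run antisense and sense on both sets, with fresh cuts as positive controls. Only antisense-specific color counts. If both sets are pale, I will try developing longer before suggesting a decline. If both stain, the gene is still expressed. If only snipped ones stain, I will report continued expression and open future samples after fixing.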